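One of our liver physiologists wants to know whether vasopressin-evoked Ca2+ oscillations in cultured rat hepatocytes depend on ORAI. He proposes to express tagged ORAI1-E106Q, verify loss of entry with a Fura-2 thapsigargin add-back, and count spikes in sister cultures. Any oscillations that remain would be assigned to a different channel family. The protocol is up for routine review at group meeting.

The weak step is carrying the add-back result over to the spikes. In carbachol-stimulated HEK293 cells, this mutant flattens the add-back but leaves oscillations that still depend on ORAI, possibly through influx too slight for the dye to reveal. In HSG salivary cells, it largely stops them. Hepatocytes given vasopressin could go either way, so he has to assess block during the oscillations.

He should choose a dose at which most control cells oscillate, then record controls and confirmed expressers for 15 minutes, each with and without 5 µM Gd3+. This zero-entry control is borrowed from HEK293 work and needs validating in his cultures. Every group must give a first spike, and Gd3+ must make controls run down. Otherwise he should troubleshoot, without going to 1 mM Gd3+, which blocks extrusion and can sustain spiking without entry.

Fewer late spikes in mutant cells given Gd3+ means that entry was only partly blocked. Rundown matching Gd3+-treated controls, with no added effect of Gd3+, means functionally complete block under his conditions. Approve the protocol once those four groups are included.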